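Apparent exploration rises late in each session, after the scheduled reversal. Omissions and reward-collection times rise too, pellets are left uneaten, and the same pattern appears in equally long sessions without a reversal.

This looks like satiety rather than exploration. Uneaten pellets and slower collection show that the reward is losing its value, and the same pattern without a reversal ties it to time in the session. A model will read those indifferent choices as exploration.

Shorten the session to end before omissions and collection times climb, and move the reversal earlier, varying its timing across sessions. Smaller pellets or fewer rewarded trials will also help. Check body weights and feeding times, and give the daily ration after testing.

To confirm it, prefeed the animals with the reward pellets on one day and compare with a normal day. Satiety should bring the decline forward. If it follows elapsed time or trial count regardless of intake, fatigue or waning engagement is more likely, and shorter sessions are still the fix.

For the existing data, apply one disengagement cutoff to all animals, based on omissions and latency rather than choice accuracy, and compare reversal and no-reversal sessions at matched times. You can also fit a lapse rate that grows with pellets earned, though it will be hard to separate from exploration. If few engaged trials remain after the reversal, rerun with the earlier one. Compare pellet intake between any groups too, since faster earners fill up sooner and can look more exploratory.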